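A plant scientist who finds similar zinc chemistry on and off a leaf's hotspots would naturally assume that it holds throughout. Yet a narrow X-ray beam gives usable readings only where metal is fairly plentiful. Both sets of points can miss the dilute remainder, which possibly explains why bulk tissue gives a different answer.

Measurements that pass through the same filter will agree, while telling us nothing about what it held back.

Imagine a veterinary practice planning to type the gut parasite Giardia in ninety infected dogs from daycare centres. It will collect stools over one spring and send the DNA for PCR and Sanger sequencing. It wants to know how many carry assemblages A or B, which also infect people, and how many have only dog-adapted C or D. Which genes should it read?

PCR is a filter too, since only what gets copied gets read. Two genes correspond to the two sets of leaf points, and a poorly copied assemblage to the dilute zinc. If both pass over it, the zoonotic count comes out low. Routine genotyping has no equivalent of measuring the whole leaf, so the practice needs assays with different preferences.

The common targets 18S and β-giardin both often miss B, probably because of uneven copying, so even flawless matching sequences cannot clear a dog. Run glutamate dehydrogenase as well, on every sample. It amplifies less often, but modest evidence says it catches infections the others lose. Accept reliable A or B from any gene. Where only C or D appears and no assay able to expose B has succeeded, write "undetermined", and publish that number beside a zoonotic frequency labelled as a minimum.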